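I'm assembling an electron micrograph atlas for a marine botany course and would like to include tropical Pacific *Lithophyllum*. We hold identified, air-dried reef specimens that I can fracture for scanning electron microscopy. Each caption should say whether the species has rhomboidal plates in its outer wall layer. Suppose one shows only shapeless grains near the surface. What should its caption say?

Don't write "lacks plates" yet. In two Mediterranean species, *L. racemus* and *L. pseudoracemus*, a single plant has orderly rhomboids in its basal hypothallus despite irregular crystallites in the perithallus and frequently the epithallus. Your reef species may behave differently, and outcomes vary from lab to lab. Check a few by imaging all three tissues across one break at fixed magnification, masking the labels and counting clear rhomboid views per tissue. Use the usual epithallial and meristem walls whenever they are clear. Otherwise, try the hypothallus, and name the pictured tissue in your caption.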